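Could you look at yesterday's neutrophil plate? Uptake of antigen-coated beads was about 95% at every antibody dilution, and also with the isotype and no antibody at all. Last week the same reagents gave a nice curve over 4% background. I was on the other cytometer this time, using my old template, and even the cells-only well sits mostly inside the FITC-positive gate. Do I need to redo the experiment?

Probably not. If cells that never saw a bead fall inside the FITC-positive gate, the gate is wrong for that instrument. Voltages and gates don't transfer between cytometers, so the 95% most likely reflects neutrophil autofluorescence, and your curve may well still be in the files.

Check that the scatter and singlet gates still capture the neutrophils, and that you're displaying the right detector with no inherited compensation. Then move the FITC gate until about 1% or less of the cells-only well is positive, and apply it to every well. Overlay cells only, no antibody and your highest antibody concentration. Beads are bright, so you should see a distinct positive population, with the no-antibody well back near 4%.

Next, look at the top of the axis. If the positives are piled against it, percent positive is still usable, but MFI and phagocytic scores aren't. Either way, don't compare raw MFI with last week's.

If the populations won't separate, or you need those scores, rerun any leftover fixed cells at a lower FITC voltage. You only need a fresh experiment if there's nothing left to rerun, or if the no-antibody well still shows heavy uptake after regating. Next time, set the voltage using cells only and your brightest well, and save a template for that cytometer.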